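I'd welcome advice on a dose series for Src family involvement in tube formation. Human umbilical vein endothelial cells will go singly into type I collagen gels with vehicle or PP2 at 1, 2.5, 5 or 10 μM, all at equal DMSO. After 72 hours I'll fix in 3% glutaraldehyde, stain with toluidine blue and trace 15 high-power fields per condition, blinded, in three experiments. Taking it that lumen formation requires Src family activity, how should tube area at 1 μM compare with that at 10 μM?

PP2 inhibits purified Src family kinases at nanomolar concentrations, which might suggest that both doses are saturating. In cells, however, competition from millimolar ATP and binding to medium proteins shift the effective range to roughly the low micromolar. Inhibition should therefore be partial at 1 μM and much fuller at 10 μM.

Equal DMSO cancels the solvent effect, but the tenfold difference in compound exposure remains. Nonspecific scaffold effects would have to impair survival or morphogenesis substantially to explain the trend, which is unlikely at these concentrations and can be checked with 10 μM PP3, the Src-inactive analogue. Inhibition of other kinases is more plausible at the top dose and is not fully controlled by PP3, but it would probably deepen the decline without reversing it. Tracing should include only open lumens, since solid cords would overstate the remaining tube area.

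Tube area should be clearly larger at 1 μM than at 10 μM. Expect a modest to moderate reduction from vehicle at 1 μM, progressively less area at 2.5 and 5 μM, and few, small lumens at 10 μM. The exact fold difference cannot be predicted from the Src requirement alone.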